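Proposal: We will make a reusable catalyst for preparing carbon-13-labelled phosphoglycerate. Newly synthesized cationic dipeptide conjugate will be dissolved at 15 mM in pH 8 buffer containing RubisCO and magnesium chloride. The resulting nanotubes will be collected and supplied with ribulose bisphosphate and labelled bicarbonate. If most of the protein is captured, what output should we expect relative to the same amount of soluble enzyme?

Review: The order of addition puts the catalyst in the vessel while its support is still being built. Anything present at that stage encounters loose building blocks, whose effects can differ sharply from those of the finished material. A support can therefore be harmless even though its precursor is not.

Here the precursor is a cationic dipeptide conjugate, and such monomers inhibit RubisCO, although their isolated nanotubes barely affect it. How they do so is unresolved. I would expect far less phosphoglycerate than the captured protein suggests, with active loading around a tenth of what the scaffold could support. The applicants might spend their labelled substrate and conclude that nanotubes make a poor carrier.

RubisCO binds finished tubes, so it need never meet the concentrated monomer. Please assemble first, remove the leftover peptide, and add enzyme last. Sonicate the 15 mM solution briefly and leave it for three days at room temperature. Pellet at about 400,000 g for one hour at 4 °C, discard the supernatant, and resuspend in fresh buffer. Then combine about 0.8 mg/mL scaffold with up to 1 mg/mL RubisCO for 16–20 hours at 4 °C. Pellet and resuspend again, and size the labelling reaction from that preparation's measured activity.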